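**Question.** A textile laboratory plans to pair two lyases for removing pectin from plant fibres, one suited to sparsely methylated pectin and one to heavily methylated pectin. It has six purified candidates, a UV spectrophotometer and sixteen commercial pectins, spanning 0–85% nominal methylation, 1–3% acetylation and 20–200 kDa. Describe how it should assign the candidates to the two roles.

**Model answer.** The test materials vary widely in a property other than the one used to classify them. If that property contributes to the measurement, any class rich in it gains an unearned advantage. Bacterial surfactants ranked by halo width illustrate this: those that travel farthest look strongest, probably helped by their solubility.

Here the extra variable is the tenfold range in chain length. Many lyases act faster on short pectins, so if the heavily methylated products are also short, a candidate could be given the wrong role.

Although the association is not proven causal, size can predict activity more strongly than methylation. The laboratory should measure both for every product, using size-exclusion chromatography and methanol release, and check that they are not closely correlated. For each enzyme, it should fit initial rates at 0.5 mg/mL to standardised size, methylation and methylation squared, omitting each pectin in turn.

Because methylation often influences Km much more than Vmax, preferences may disappear or swap at other concentrations. Shortlisted enzymes should be tested from 0.01 to 2 mg/mL on similarly long pectins near 0, 55 and 80% methylation, and assigned only where these kinetics support the size-adjusted result.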